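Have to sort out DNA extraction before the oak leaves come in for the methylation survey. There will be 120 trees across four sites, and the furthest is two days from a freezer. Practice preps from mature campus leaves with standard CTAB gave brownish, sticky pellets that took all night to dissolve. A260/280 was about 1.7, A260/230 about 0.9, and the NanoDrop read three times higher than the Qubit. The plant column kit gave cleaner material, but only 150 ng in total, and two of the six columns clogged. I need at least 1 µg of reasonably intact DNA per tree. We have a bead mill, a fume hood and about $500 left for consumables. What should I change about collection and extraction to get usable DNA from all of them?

I'd keep CTAB, add a sorbitol prewash and collect into silica gel. Your pellets suggest oxidised phenolics and polysaccharides, and these changes should fit your budget.

1. Collect young, fully expanded leaves, matching stage and canopy position across sites. Tear them into ten times their weight of silica. Do this at every site so preservation doesn't confound methylation.

2. Mill 20 to 30 mg of dry leaf without midribs. Overloading worsens purity.

3. Wash the powder in 1.5 ml of 0.35 M sorbitol, 100 mM Tris pH 8, 5 mM EDTA, 1% PVP-40 and fresh 1% mercaptoethanol, in the hood. Spin at 5,000 g for five minutes and repeat until the supernatant isn't viscous.

4. Lyse for 45 minutes at 60 °C in 3% CTAB buffer with 1.4 M NaCl, 2% PVP and 1% mercaptoethanol. Extract twice with chloroform, adding RNase A between extractions, since RNA probably inflates your NanoDrop readings.

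5. Add half a volume of 5 M NaCl to keep polysaccharides dissolved, then two volumes of ethanol. Spin promptly and wash twice with 70%.

Pilot six silica-dried campus samples, aiming for 1 µg by Qubit, A260/230 above 1.8 and a high molecular weight band. Pool duplicate preps if yields are low, and save columns for cleaning stubborn extracts.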